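Subtracting a normal photosystem's absorption spectrum from a mutant's is meant to reveal changes in its built-in pigments. Yet the two preparations can carry unequal amounts of loosely attached pigment, which then passes for an effect of the mutation. Only differences that survive further gentle purification deserve that interpretation.

In general, a comparison inherits any difference in material that the measurement wrongly includes.

**Worked case**

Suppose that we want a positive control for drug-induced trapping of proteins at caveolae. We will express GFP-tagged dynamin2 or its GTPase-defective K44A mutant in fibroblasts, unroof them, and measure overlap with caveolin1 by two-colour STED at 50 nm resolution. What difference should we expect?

The caveola corresponds to the photosystem, and dynamin on adjoining clathrin coats to the loose pigment. Expect the mutant to overlap more caveolae, approaching a fifth. That looks like trapping, yet both forms are known to sit at clathrin, without substantial caveolar accumulation. We would be adopting a false standard, and neither randomization nor a uniform membrane control would warn us.

Caveolae often lie beside clathrin, and a membrane sheet can't be repurified, so separate them in the image. Label clathrin as a third colour in the same sample. Because real subset partners also score about 20%, assess caveolae individually. Try several cutoffs around 100–150 nm from clathrin edges, since none is validated. Dynamin overlap should be lower among the distant caveolae. Use cavin1 as the positive reference for caveolar location.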